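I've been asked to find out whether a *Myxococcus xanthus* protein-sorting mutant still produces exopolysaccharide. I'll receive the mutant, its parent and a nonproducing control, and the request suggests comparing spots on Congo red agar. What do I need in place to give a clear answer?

I need to separate making less from growing less. ΔmrtX is inhibited more than its parent by 20–30 µg/mL Congo red despite staining normally with other dyes. My mutant might behave likewise, and I could misread a struggling spot.

I'll put all three strains on 20 µg/mL trypan blue and on matching plain plates. I can't assume trypan blue is kinder, so growth gets checked first, and I'll try less dye if it lags. Once growth matches, I'll score blueness against both controls.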